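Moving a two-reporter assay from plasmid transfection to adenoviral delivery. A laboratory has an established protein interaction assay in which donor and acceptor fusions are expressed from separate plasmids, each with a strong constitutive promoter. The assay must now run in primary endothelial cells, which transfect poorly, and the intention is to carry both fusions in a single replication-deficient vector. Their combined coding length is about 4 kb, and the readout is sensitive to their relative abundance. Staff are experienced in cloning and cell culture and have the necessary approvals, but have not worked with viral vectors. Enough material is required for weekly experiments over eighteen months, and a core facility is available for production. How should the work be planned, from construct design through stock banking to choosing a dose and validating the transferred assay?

I would use an E1/E3-deleted Ad5 vector with one promoter driving both fusions, separated by a 2A peptide. Your 4 kb fits comfortably, and this gives a fairly consistent ratio across cells. Because 2A leaves a tail on the upstream protein and a proline on the downstream one, choose the order to protect terminal targeting signals. Codon-diversify related fluorophores to limit recombination. If you need native termini or excess acceptor, use two cassettes with unrelated promoters, such as CMV and EF1α, and different polyadenylation signals, or put the donor after an IRES. Tandem CMV promoters can recombine as the virus grows and delete the gene between them, and swapping one for simian CMV is not a reliable fix.

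Test both orders as plasmids in your established assay first. Check separation by western blot, since uncleaved product can mimic an interaction. Build donor-only and non-interacting controls alongside, plus acceptor-only for FRET.

Have the core rescue, amplify and purify the viruses, and train staff in handling them. Request sequence confirmation, particle and infectious titres, and tests for replication-competent adenovirus, sterility, mycoplasma and endotoxin. Have DNA from the final lot digested alongside the parental plasmid, since plasmid sequencing and titres miss deletions that arise during growth. Allow two to three months.

Aim for one lot covering the project. Two million cells weekly at 50 infectious units per cell for 78 weeks needs about 8 billion units, so order roughly threefold that. Store single-use aliquots in glycerol-containing buffer at -80°C across two freezers, and reserve an early-passage seed for future production.

Try 5, 10, 25, 50 and 100 infectious units per cell, reading at 24 and 48 hours. Choose the lowest dose giving a good assay window without changing viability, morphology or ICAM-1 expression against untreated cells. An empty vector separates viral effects from transgene effects. Endothelial cells have modest levels of the Ad5 receptor CAR, so pilot the core's GFP virus before ordering, and consider Ad5/35 if entry is poor.

Finally, compare virus and plasmid in the original cell line, then confirm localisation, expression ratio and responses to known modulators in several endothelial donors. Fix the passage range and confluence, and include a reference treatment weekly to catch drift.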